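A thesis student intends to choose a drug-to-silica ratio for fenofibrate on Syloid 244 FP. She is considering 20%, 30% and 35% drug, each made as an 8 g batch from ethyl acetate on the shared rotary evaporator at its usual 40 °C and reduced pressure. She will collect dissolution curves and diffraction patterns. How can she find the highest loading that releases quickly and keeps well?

Start with what each point on a curve represents. Percent released is 100CV/m, where C is the dissolved concentration, V is the medium volume and m is the drug dose. With V and m fixed, the curve reflects the powder, including both its composition and its preparation.

At 30% loading, cool vacuum evaporation typically lowers the curve by about 25 percentage points relative to atmospheric boiling, for reasons that remain unsettled. Profile similarity is f2 = 50 log10[100/√(1 + D)], where D is the mean squared difference in percent released. A constant 25-point gap gives D = 625 and f2 near 30, well below the similarity threshold of 50.

It follows that her planned procedure could make her reject a good ratio. She should fix the evaporation first, removing the ethyl acetate at 77 °C and 50 rpm, vented to the atmosphere. Once no liquid is visible, she should dry for 30 minutes below 10 mbar.

Storage then sets the ceiling, because crystals appear over time at 35%. She should choose 30%, using 2.4 g drug, 5.6 g silica and 100 mL solvent.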